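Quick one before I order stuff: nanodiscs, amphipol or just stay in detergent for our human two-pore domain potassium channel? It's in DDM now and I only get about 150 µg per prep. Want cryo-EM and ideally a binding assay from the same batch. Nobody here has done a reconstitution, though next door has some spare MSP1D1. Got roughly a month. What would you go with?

I'd stay in detergent. A first reconstitution can easily lose half your protein, and a month leaves little room to optimize.

- Order GDN and CHS. Extract in 1% DDM with 0.1 to 0.2% CHS, exchange into 0.02% GDN on the affinity resin, and run SEC in about 0.01% GDN with 150 mM KCl. Keep DDM/CHS if the peak looks worse.
- Reserve about 100 µg for grids. That gives roughly 20 µL at 4 mg/mL after losses, enough for six. Freeze the same day and screen by week two.
- Use the rest for binding. NanoDSF takes a few micrograms per capillary and shows ligand stabilization, while MST is better for a Kd. Match DMSO throughout, and treat affinities for greasy ligands as apparent, since they partition into micelles.

Nanodiscs are better if lipid regulation is your question or detergent classes stay featureless. Borrow the MSP1D1 and pilot 30 µg at roughly 1:4:200 channel dimer to MSP to POPC, with Bio-Beads overnight at 4 °C, then SEC. Order the lipid and beads now as a fallback. Amphipol A8-35 is the easier swap if free detergent spoils your images, but it tolerates divalent cations and low pH poorly.

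These channels are small, so an existing Fab or nanobody could help alignment more than any of these swaps.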